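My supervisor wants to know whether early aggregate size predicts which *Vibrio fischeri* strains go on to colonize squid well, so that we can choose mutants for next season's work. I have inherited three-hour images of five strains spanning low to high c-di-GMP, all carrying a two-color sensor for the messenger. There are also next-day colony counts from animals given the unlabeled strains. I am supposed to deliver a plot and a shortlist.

The quick route would be to measure areas in the constitutive channel and plot them against colony counts. But sensor expression follows c-di-GMP, and the strongest inducer may form small, diffuse groups because of it, even if all was well in culture. Our best aggregator could land at the wrong end of my axis, paired with counts from bacteria that never carried the sensor. Reprocessing the images couldn't repair that, so the shortlist has to wait for these steps.

1. I'll prepare each strain with constitutive GFP alone and run it beside its sensor-only version in separate squid, using equal doses and imaging at three hours.
2. Every area and aggregate count for the plot will come from the GFP squid, including those with none. They get most of the hatchlings, since even a hundred or so per strain may leave differences uncertain.
3. I'll compare area, number and compactness between versions for all five strains, beginning with the highest signal. Wild type can't vouch for the others.
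4. Any disagreement gets a constitutive mCherry version to show which construct is the outlier.
5. For strains that agree, I'll draw outlines in the sensor's constitutive channel and compute (responsive − background)/(constitutive − background).
6. For the rest, I'll write "not reliably measured in the host" and list readings from culture and inoculation seawater as indirect. Disruption itself wouldn't prove that c-di-GMP is high.
7. If a candidate's phenotype seems to depend on high c-di-GMP, I'll express a heterologous phosphodiesterase without the sensor and look for rescue against an empty vector.

The evidence for this artifact is only qualitative, and I don't know what signal level triggers it. If all five strains pass, I can use the inherited images after all and keep one construct next season.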